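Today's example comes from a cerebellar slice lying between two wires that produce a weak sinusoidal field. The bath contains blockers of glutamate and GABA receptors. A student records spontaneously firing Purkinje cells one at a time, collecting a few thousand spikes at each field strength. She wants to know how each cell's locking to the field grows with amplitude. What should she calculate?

Notice the synaptic blockers. With those in the bath, each cell responds only to its own polarization, which favors one half of the cycle. In an intact circuit, a neuron can pool inputs from oppositely oriented cells and fire at two opposite phases, canceling its locking score. Here that pooling is absent, so the ordinary phase-locking value is right. She should take each cell's spike phases θ, view the histogram, calculate |mean(exp(iθ))| and apply a Rayleigh test. Then she plots that value against amplitude, cell by cell.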